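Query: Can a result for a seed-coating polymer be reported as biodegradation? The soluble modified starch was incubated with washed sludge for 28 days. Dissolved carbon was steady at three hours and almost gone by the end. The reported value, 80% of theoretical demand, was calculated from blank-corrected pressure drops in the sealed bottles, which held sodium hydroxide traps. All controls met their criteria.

Answer: Yes. Polymer results mislead when they rest on dissolved carbon alone, because fragments that sorb after the early check are counted as degraded. This value came from pressure drops, which measure oxygen consumed, and sticking to sludge consumes none. Keep the usual calculation of 100 × net oxygen uptake/theoretical demand, and report 80% biodegradation, above the 60% pass level. The somewhat higher carbon removal is expected because some carbon becomes cells. No repeat is needed. State the test conditions, without claiming that every constituent has degraded.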